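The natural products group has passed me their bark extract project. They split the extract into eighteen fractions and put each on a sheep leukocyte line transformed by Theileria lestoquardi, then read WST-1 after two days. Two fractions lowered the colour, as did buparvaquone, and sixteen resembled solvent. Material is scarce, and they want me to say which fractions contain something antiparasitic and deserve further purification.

What produces the colour here? It is essentially sheep cell metabolism. In other Theileria-transformed lines, a compound can rival buparvaquone at lowering parasite load while host growth carries on for days. The evidence is limited, and I don't know whether it extends to this species or these fractions, but I can't discard sixteen tubes on host data. The two apparent winners might just be cytotoxic.

I'll spend a little of all eighteen on microscopy, with solvent and 50 ng/mL buparvaquone alongside. I need DAPI plus a parasite nuclear marker, so I should first check that H3K18me1 staining works in this line. After 48 hours of treatment, I'll tally host cells and count parasite nuclei in at least 50 cells per condition, over three separate runs.

Each fraction's score will be 1 − (its nuclei per cell / solvent nuclei per cell). Anything more than three control standard deviations above zero stays in, even if the leukocytes are thriving. If host numbers drop too, I'll test uninfected sheep leukocytes. Today I'll ask the group to keep every fraction.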